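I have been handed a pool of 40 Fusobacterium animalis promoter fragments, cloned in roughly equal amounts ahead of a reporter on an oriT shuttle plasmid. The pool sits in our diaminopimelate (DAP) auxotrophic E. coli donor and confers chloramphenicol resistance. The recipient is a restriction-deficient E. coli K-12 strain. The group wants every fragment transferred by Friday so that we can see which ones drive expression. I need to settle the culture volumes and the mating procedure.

I will start with coverage. For k equally abundant constructs, a 95% chance of recovering them all takes about k × ln(20k) independent transconjugants. For 40, that is about 270, and I will aim for a few thousand to allow for unevenness and siblings.

That would be demanding if the plasmids had to enter F. animalis. Untreated cells yield only 10^-8 to 10^-7 transconjugants per recipient, so I would grow billions and try 15 minutes in 12% ethanol, followed by a wash, before mating. But here only the inserts come from Fusobacterium. The cells receiving them are K-12, which accepts mobilized plasmids readily. An ordinary small mating should be ample, and I have no reason to stress the recipient.

1. I will grow the donor in LB with chloramphenicol and 300 µM DAP, using a generous inoculum to preserve the pool. The recipient goes into plain LB.
2. At mid-exponential phase, I will harvest 1 mL of each and wash twice in antibiotic-free medium, so that no chloramphenicol reaches the sensitive recipient.
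3. I will combine equal cell numbers, pellet them gently and resuspend them in about 50 µL.
4. I will spot the mixture on LB agar with DAP and leave it at 37°C for two hours. Keeping this short limits the number of siblings.
5. I will collect the spot, wash it and plate tenfold dilutions on chloramphenicol agar without DAP, where the donor cannot grow. Each parent will also be plated alone as a control.
6. I will count recipients on plain LB agar, then calculate both the transfer frequency and the total yield.
7. I will pool a few thousand colonies and sequence the inserts to confirm that all 40 arrived.

I can start the overnight cultures this evening.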